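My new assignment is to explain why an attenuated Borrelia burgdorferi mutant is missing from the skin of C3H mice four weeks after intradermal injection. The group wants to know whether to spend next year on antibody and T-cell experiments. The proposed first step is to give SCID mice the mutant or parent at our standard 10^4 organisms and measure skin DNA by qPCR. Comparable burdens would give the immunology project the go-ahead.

A year's work would hang on a tie at one dose, and I can't trust that alone. A dose that reveals a defect in normal mice can conceal it in SCID mice. Anecdotally, the mutant lacking DbpA and DbpB keeps level with its parent in SCID mice at roughly 10^4 but trails at roughly 10^3. I don't know whether ours behaves that way, so I need to find out.

The most important job is a SCID pilot with four small groups: parent and mutant, each at 10^4 and 10^3. I'll compare burdens on day 28. I want a dose at which the parent takes reliably and the mutant is plainly lower. Such a gap would show a defect that exists without functional B or T cells.

Next comes timing, because empty skin at four weeks doesn't tell me the mutant ever settled there. I'll measure the inoculation site in normal mice on day 3 and keep a separate group until day 28 for antibodies to an antigen both strains produce. The parent must be easy to detect early and must raise antibodies, or my sampling isn't working. If the mutant is already low and never raises antibodies, that fits failed establishment, without ruling out a later immune contribution.

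If we want a number for that contribution, I'll run both hosts at identical doses and test the strain-by-host interaction. Dropping the dose only in SCID mice would entangle dose with host. It takes extra animals, and I can't promise a sharp estimate.

Separation at both pilot doses means I keep 10^4, and separation only at 10^3 means I switch. With no separation, I'll go closer to the parent's infectious threshold before crediting immune clearance. I'll ask the group to hold the immunology project until the pilot is read.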